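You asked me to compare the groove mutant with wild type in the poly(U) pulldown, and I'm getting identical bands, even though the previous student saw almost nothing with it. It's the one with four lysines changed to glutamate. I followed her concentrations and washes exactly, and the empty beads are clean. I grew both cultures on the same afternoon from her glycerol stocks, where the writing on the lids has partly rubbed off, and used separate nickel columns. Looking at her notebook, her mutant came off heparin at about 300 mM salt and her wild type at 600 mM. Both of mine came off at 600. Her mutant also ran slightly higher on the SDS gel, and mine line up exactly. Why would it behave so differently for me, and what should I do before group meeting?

Your "mutant" is almost certainly wild type, probably from a misread glycerol stock. Four lysine-to-glutamate changes should weaken heparin binding and can slow gel migration, and yours shows neither difference.

Streak both stocks today and send two or three colonies' plasmids from each for sequencing, along with her original mutant plasmid if you can find it. Intact mass won't readily settle this, since the proteins differ by only about 4 Da.

Retransform from verified plasmid, or remake the mutant if none survives, and label fresh stocks on the side. Look for elution near 300 mM before repeating the pulldown.

At group meeting, show your heparin and gel results beside hers and report a suspected stock mix-up, with sequencing pending. Her result hasn't been contradicted, and checking her notebook was a good catch.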